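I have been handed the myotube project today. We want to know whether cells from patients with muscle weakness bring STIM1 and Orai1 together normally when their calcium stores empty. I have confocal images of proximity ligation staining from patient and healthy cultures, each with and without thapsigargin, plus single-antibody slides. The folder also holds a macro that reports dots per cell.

What would a response look like here? These proteins gather at small junctions, so I could get more dots or bigger ones. Neighbouring amplification products might merge, although that explanation is untested. The macro scores a large dot and a small one alike, so it could make a responsive culture look defective.

I cannot borrow another group's readout, because counts rise in some labs and stay flat in others, and nobody has established why. I will leave the patient files closed and start with the healthy cultures.

I need cell outlines drawn without the dot channel, background subtraction, and one threshold per experiment, taken from the single-antibody slides and low enough to keep resting dots. Then I will run Fiji's Analyze Particles with a minimum size for noise. Watershed, circularity limits and a tight upper size stay off, since they would split or discard enlarged dots.

For each cell I want count, integrated intensity and total area divided by count. Whichever most reproducibly distinguishes treated from resting healthy cells becomes my primary readout. Only then will I compare patients.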